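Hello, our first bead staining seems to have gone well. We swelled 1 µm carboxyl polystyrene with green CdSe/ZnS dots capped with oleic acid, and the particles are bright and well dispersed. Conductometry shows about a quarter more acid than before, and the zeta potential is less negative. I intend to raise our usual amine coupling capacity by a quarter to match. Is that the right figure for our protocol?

Please hold off, because the real figure could be nearer a third of your usual one. Such dots lodge mainly at the surface and seem to tie up its carboxyls. Your extra acid may be ligand that an incoming amine cannot use, and the weaker negative charge is another warning. The size of the loss is not well established across bead types, so find yours this way.

1. Set out several 5 mg aliquots of stained and unstained beads, including no-EDC and solvent-only controls.
2. Give them one hour in pH 5 MES with excess EDC/sulfo-NHS.
3. Couple the releasable reporter N-APPA overnight in pH 8 phosphate, trying increasing amounts to ensure saturation.
4. Rinse off what has not bound, then apply 4 mM TCEP for 45 minutes.
5. Centrifuge, rinse twice, and read the combined liquids at 343 nm, free of interference from the particles.

Multiply blank-corrected absorbance by the volume in mL and by 10⁶, then divide by the product of 8,000, path length in cm and bead mass in mg. Put that nmol/mg value for the stained beads in your protocol.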